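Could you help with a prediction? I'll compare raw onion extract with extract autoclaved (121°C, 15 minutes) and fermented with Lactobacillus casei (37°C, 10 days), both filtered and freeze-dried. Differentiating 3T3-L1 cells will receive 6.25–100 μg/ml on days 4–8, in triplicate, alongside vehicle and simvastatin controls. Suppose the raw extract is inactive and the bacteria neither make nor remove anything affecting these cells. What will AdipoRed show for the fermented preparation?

If the raw extract is inactive and the bacteria contribute nothing, any activity would have to come from processing, chiefly the autoclaving that only the fermented preparation receives. Heat can release some quercetin from its glucosides and form browning products, so the question is whether enough could reach the cells.

Quercetin makes up roughly a few tenths of a percent of onion flesh solids. Even complete release would give only around 1 μM at your top dose, whereas suppressing lipid accumulation in 3T3-L1 cells usually takes tens of micromolar. Fifteen minutes of wet heat should also yield only modest amounts of browning products, which are then heavily diluted. Treatment from day 4 also misses the early, more easily inhibited stage of differentiation. Heating is therefore unlikely to make this crude extract active at these doses.

Expect AdipoRed fluorescence close to that of the vehicle and raw-extract wells across 6.25–100 μg/ml, with normal lipid droplets and no dose-dependent decline. Simvastatin, at an effective dose, should lower the signal.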